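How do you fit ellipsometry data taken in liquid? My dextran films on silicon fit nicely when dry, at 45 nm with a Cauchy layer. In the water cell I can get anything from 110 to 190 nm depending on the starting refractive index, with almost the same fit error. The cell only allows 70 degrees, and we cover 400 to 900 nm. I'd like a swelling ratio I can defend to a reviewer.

Tie the swollen film's index to its thickness by conserving the amount of dextran. Swollen dextran has little contrast with water, so thickness and index trade off when both float freely.

1. Measure a known oxide wafer in the filled cell to determine window offsets. Use water as the ambient, including dispersion, and fix your sample's oxide thickness.
2. Measure the dry film under dry nitrogen, since dextran absorbs room moisture and 45 nm may be an overestimate.
3. Model the wet layer as a Bruggeman mixture of water and your dry Cauchy material. Set the polymer fraction to dry thickness divided by wet thickness, leaving one free parameter. With a dry index near 1.53, expect roughly 1.41 at 110 nm and 1.38 at 190 nm.
4. Once swelling has plateaued, fit the full spectrum. Step the thickness from 80 to 250 nm, recalculating the fraction each time, and plot the fit error. This also works if your software cannot couple parameters.
5. Dry and remeasure the film. If it has thinned, dextran has leached, so prewash until stable and repeat.

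Report wet thickness divided by dry thickness for at least three films, with the error profile and the uniform-layer assumption stated. Take the uncertainty from that profile and the replicates, as software error bars tend to be optimistic.

Your present fits span ratios of 2.4 to 4.2, and the constraint may not fully resolve that if they already imply similar polymer content. If the minimum stays broad, measure the height across a scratch by AFM in water at low force, or report the range. Try a graded layer only if the residuals are systematic, since it adds more correlated parameters.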